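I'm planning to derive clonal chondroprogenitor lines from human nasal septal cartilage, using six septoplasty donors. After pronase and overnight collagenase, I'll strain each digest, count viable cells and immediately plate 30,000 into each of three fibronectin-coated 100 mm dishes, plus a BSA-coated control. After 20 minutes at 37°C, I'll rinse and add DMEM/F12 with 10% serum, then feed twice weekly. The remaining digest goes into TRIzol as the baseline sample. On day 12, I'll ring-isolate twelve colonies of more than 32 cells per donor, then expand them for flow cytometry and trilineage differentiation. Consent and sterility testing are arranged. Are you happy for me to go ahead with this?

Thirty thousand cells on about 55 square centimeters is sparse for ordinary culture, but ring cloning depends on the distance between colonies twelve days later. Suppose a ring needs its colony's nearest neighbor to be at least four millimeters away. That is a clear area of about 50 square millimeters, or nearly one percent of the dish.

If 0.1 percent of the plated cells form colonies, you get thirty per dish, mostly well separated. At one percent you get three hundred, of which only about twenty have that clearance. At three percent you get nine hundred, and essentially none do. Three percent requires only that a tenth of the cells stick and that three in ten of those grow. I can't predict your fractions, but nasal chondrocytes proliferate readily in serum, so this is a credible risk. A founder doubling daily could also produce thousands of cells by day 12, and the 32-cell minimum would do nothing to exclude merged colonies. Mixed founders could then make a line appear multipotent when no single clone was.

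The opposite risk is that digestion temporarily weakens attachment. However, twelve colonies from 90,000 cells requires little more than one success in ten thousand, so your present dishes leave considerable room for that. The BSA dish shows whether attachment depends on fibronectin, although it cannot relieve crowding. Nor could you replate fresh cells after seeing the outcome, since the remainder will already be in TRIzol.

Cell supply is unlikely to limit you. A few hundred milligrams of cartilage should yield hundreds of thousands of cells or more, so another nine thousand would barely touch the baseline sample. At 3,000 per dish, even a three to ten percent colony yield would leave usable, separated colonies.

Go ahead with one addition: for each donor, plate three more fibronectin dishes at 3,000 cells each before lysing the remainder. Take your twelve colonies from those sparse dishes first, and use well-separated colonies from the 30,000-cell dishes if that donor's cloning efficiency turns out to be low.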